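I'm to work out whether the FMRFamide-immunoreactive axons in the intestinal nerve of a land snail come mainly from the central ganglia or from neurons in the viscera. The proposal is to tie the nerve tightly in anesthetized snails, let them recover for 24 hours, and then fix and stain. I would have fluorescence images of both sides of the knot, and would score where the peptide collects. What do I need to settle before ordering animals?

The schedule and the scoring both need widening. In a molluscan nerve severed by a tie, peptide staining can take days to change, and the change can be fading on the side cut off from the cell bodies, with no detectable buildup opposite. A search for a bright band at 24 hours could therefore come up empty. I don't know whether this snail nerve behaves that way, so I'll score both loss and buildup, fixing one group at three days and another later.

To recognize loss I need an intact reference. I'll order extra snails to supply the same nerve untied, stain everything together, and hold the imaging settings constant. Then I'll compare mean pixel intensity on each side of the knot with the matching intact stretch.

If one side fades, the other is my candidate source. If one brightens, I'll suspect cell bodies on that side. No change calls for a longer wait, while fading on both sides could mean injury or mixed origins and leaves the decision to backfills. Once I have a candidate, I'll backfill toward it with biocytin in several preparations and immunostain for double-labeled cell bodies.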